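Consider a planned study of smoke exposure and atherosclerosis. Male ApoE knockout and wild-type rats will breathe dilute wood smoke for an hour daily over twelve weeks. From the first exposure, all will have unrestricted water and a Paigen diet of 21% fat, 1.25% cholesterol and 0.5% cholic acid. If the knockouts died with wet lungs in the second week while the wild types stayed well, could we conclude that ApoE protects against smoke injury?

Begin with the background condition that both groups share but only one is equipped to handle. Identical treatment does not ensure identical internal exposure: an animal unable to eliminate something may be harmed by an amount its controls tolerate. The damage is then easily credited to the factor under study.

In this design, the shared condition is the food, and the knockouts lack a protein needed to clear its lipid efficiently. The investigators could report sensitivity to smoke when the same deaths would have occurred in clean air.

The conclusion would not follow. This diet alone can kill a whole group of ApoE knockout rats within two weeks, apparently through pulmonary edema, while wild types remain well for months. Acute lipid overload is probably responsible. Because laboratories have had differing outcomes, the diet's effect must be checked in the line being used.

Redesign the study around chow, with smoke and clean-air groups of each genotype, and score the aortic root. If more plaque is essential, first give a milder diet to a few unexposed knockouts for at least four weeks, following lipids and checking breathing twice daily. Euthanize any with labored breathing. Examine casualties promptly, using Oil Red O on frozen sections because paraffin processing removes fat, and abandon any diet that produces edema or emboli.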